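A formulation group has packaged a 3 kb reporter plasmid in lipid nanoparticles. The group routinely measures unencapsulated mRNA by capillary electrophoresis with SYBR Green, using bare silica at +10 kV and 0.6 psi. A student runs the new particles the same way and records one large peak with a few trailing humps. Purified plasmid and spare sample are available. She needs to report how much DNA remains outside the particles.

**1. Does her trace show complete encapsulation?**

No. The particles also stain, and their mobility is close to that of DNA. Although free mRNA resolves under these conditions, free plasmid hides beneath the particle signal.

**2. How should she run the sample?**

She should suppress electroosmotic flow and reverse the polarity. After a one-minute rinse with dynamic neutral coating instead of NaOH, she fills the capillary with 25 mM Tris, pH 8.0, containing 1:10,000 SYBR Green. She injects stained sample and applies −10 kV with 0.6 psi forward pressure. Free DNA should now arrive well before the particles. Evidence across formulations is thin, so she checks that added plasmid enlarges the early peak proportionally.

**3. How does she obtain a percentage?**

She disrupts another aliquot for ten minutes before staining, using enough propanol (10–50%) for release to plateau. She calibrates both aliquots against matrix-matched plasmid standards, corrects for dilution, and calculates 100 × free concentration / total concentration. Simple area percentages would run high because encapsulated DNA is shielded from the dye.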